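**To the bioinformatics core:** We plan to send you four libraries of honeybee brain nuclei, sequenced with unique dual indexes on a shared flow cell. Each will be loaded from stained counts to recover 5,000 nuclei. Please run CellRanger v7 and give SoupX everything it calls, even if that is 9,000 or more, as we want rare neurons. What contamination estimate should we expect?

**Reply:** Index hopping is the common fear on a shared flow cell, but your unique dual indexes let us discard hopped reads.

Keeping every detection, however far beyond the expected yield, matters more. The faintest detections may be nothing but background, and treating them as specimens can make all the others appear more polluted.

With whole fly pupal cells, CellRanger's surplus low-UMI barcodes can push SoupX's estimate up severalfold, probably because many are empty droplets. At 9,000 calls we would suspect an overestimate in your libraries too, and correction could weaken the markers of your rare neurons. But nuclei can truly exceed the 0–10% usual for whole cells, so we cannot promise a number.

We suggest settling the calls first. For libraries with excess calls and a separate low peak in log UMIs, we would use `--force-cells=6000`, raising it if the peak is lost completely. We would then cut at each library's trough, retaining any low-count cluster with distinctive markers, and recluster for SoupX with the full raw matrix. If the surplus is inflating the estimate, it should drop and level off across nearby caps. That stable value is the one we would use for correction.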